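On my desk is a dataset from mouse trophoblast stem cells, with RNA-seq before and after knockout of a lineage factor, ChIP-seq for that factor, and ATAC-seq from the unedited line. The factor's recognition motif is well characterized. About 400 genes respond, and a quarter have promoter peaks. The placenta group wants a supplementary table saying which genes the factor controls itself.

Give the table three categories, keeping a place for responsive genes that have a motif but no peak. I will call those possibly direct, promoter peaks over motifs likely direct, and genes with neither likely indirect, noting that this covers promoters only.

A simple overlap would treat every ChIP failure as an empty site. For some mammalian factors, the overlooked sites lie mainly in closed chromatin, so I must not discard candidates for low ATAC signal. Whether such sites regulate anything is largely untested, and short motifs also arise by chance. If independently mapped sites exist for our factor, I can compare accessibility and start-site distance between those we detect and those we miss.

Public ChIP data from comparable cells come first, since they may rescue many candidates. Genes negative twice keep their candidate status.

For the strongest, I will propose motif editing or, provided the motif has adjacent pyrimidines, UV footprinting with targeted capture. Bound protein alters pyrimidine dimer formation relative to irradiated naked DNA, so no fixative or antibody is involved. A footprint that disappears in the knockout supports occupancy, while editing tests function.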